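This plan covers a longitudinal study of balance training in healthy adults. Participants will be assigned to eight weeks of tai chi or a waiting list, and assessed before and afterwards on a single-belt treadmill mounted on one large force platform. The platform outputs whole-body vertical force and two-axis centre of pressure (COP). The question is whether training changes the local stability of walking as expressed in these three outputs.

Fitting intervals will be prespecified as fractions of curve height. A uniform step or stride interval would cover unequal shares of the initial rise, whose expected duration is about 0.5–0.75 stride for vertical force, 1.5–2 strides for mediolateral COP and greater still for anteroposterior COP. These durations do not follow from how often the waveforms repeat. They are provisional for this platform and will be checked on baseline plots.

Each visit will contribute 150 unfiltered strides, resampled at 200 points per stride. Mutual information and false nearest neighbours will determine each output's delay and dimension. Mean log separation of neighbouring trajectories, y, will be computed through to its plateau. The exponent will be the least-squares slope between the earliest times at which y − y(0) attains 10% and 90% of max(y) − y(0).

A blinded analyst will review the fits and flag curves dominated by gradual late growth as unsuitable. The group-by-visit model will examine speed as a covariate. Sensitivity analyses will vary thresholds and tracking duration, and fixed-interval results will accompany any literature comparison.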